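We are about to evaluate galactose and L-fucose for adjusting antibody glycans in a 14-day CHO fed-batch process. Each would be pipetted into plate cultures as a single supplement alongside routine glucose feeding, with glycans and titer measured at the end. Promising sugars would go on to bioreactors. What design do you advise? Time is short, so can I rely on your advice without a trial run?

You can rely on the dosing arithmetic, the glycan calculation and the need to measure titer. The choice of regimen and level needs a run.

Either sugar can seem almost inactive as a bolus on full glucose, yet work when substituted for a substantial part of that glucose. Your design could therefore reject something useful. However, the evidence for that contrast is thin and results differ between labs, so make the comparison part of your screen.

1. Include glucose alone, your single supplements and substitution in the same run, all replicated.
2. For substitution, multiply the normal glucose amount per feed by the chosen fraction. Give that much test sugar and reduce glucose by the same amount, at every sugar feed from day 4 or day 7. Record whether you use mass or moles.
3. Work down in twofold steps from 83.3% for galactose and 66.6% for fucose. These levels are effective but aren't optima.
4. Monitor viability, osmolality and residual glucose. Try a lower fraction if glucose runs out.
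5. Calculate complex afucosylation as total afucosylated minus high-mannose glycans before normalizing, because fucose lowers high mannose as well.
6. Measure titer in every condition. High fucose costs about a fifth of the product in bioreactors.

For planning, high substitution in plates gives roughly a quarter more galactosylation with galactose, or a quarter less complex afucosylation with fucose, relative to control. Don't promise those figures, since sizes vary by line. Substitution also works in pH-controlled bioreactors, but it isn't established as better than a bolus there, so confirm hits in reactors with your production line.

Keep any single supplement that works. Where only substitution works, advance the lowest fraction with a useful shift and acceptable titer. Where neither works, log the sugar as inactive under your conditions.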